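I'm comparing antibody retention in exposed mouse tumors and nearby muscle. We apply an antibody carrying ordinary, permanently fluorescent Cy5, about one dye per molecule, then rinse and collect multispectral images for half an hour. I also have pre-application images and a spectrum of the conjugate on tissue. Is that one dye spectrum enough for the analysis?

Unmix each image with your one Cy5 spectrum, that mouse's autofluorescence and the bare stage, keeping the weights nonnegative. A second probe spectrum matters when a quenched probe is left on tissue, because its intact form can glow with a shifted spectrum and be mistaken for activation. Your conjugate has no quencher and no activation step, so there is no second state to separate. Sum the Cy5 component in each region, subtract the pre-application value, divide by area, and compare tumor with muscle over time.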